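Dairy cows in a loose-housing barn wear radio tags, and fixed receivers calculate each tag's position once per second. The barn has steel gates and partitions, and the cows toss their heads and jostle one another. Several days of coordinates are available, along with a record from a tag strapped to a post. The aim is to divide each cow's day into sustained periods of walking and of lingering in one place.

Begin with how a reading arises. A persistent behaviour sets typical movement, which suggests a hidden Markov model. The scatter around that movement varies, however, being usually small and occasionally huge when a signal reflects or a head swings.

Suppose the scatter were a single Gaussian of unit scale. For state means a and b, one observation x would contribute log odds of (b−a)(x−(a+b)/2). This grows without limit, so a sufficiently wild reading overcomes any switching penalty. Logarithms shrink such readings but leave the evidence unbounded.

Now let each reading's precision be drawn from a gamma distribution. Averaging the Gaussian over that precision gives Student's t:

f(x) ∝ |S|^(−1/2)(1+q/ν)^(−(ν+d)/2).

Here d counts features, q = (x−μ)ᵀS⁻¹(x−μ), and S = C(ν−2)/ν for covariance C. Take ν = 5. If states share C, their likelihood ratio is bounded and approaches one for extreme readings. Fixing the switching probability at a small Δt/τ then means a change requires several agreeing readings.

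The features follow from the noise too. Tiny displacements have nearly random directions, so replace turning angle with r = 1 when v₁·v₂ < 0, and multiply f by pʳ(1−p)¹⁻ʳ, where p is the state's reversal probability. Use speed and acceleration, whose correlation can help distinguish lingering. Acceleration is |v₂−v₁|/Δt, or |v₂+v₁|/Δt for reversals. Transform each by asinh(value/noise), with noise from the post, to avoid the logarithm's long tail near zero.

To estimate parameters, fit one state and divide it into copies differing slightly in speed. Alternate forward-backward with posterior-weighted moments for p, μ and the pooled C, leaving transitions fixed. At convergence, allow one pass with separate covariances and free transitions.

The argument is general, but the settings come from worms. Try τ from 300 to 86,400 s, report the sensitivity, and compare with observed cows. Shuffling readings in time should largely eliminate switching. Events lasting one or two readings will be suppressed.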